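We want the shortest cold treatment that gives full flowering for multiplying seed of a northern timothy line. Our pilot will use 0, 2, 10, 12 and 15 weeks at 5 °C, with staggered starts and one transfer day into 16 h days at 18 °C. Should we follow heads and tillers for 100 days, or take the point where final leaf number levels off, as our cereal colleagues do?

You needn't worry about treatments meeting different greenhouse weather, since they all move on the same day.

The bigger issue is using a plateau in one trait to declare another complete. A curve also looks level when the trait was never sensitive to the treatment, so a rule imported from another species can tell you to stop far too soon.

Timothy leaf number often stays flat even where cold is required for heading, possibly because unflowered shoots stall or growth goes sideways into tillers. Your counts might suggest that two weeks is plenty, leaving you with leafy pots and little seed.

Follow the heads and tillers. Record heading dates and the proportion of plants heading, and class each tiller as vegetative, elongating or generative. Calculate the generative percentage separately for main and side tillers, because main tillers are satisfied first. Choose the duration beyond which neither heading date nor these percentages improves, and confirm it in a second run. Write 16 h into the production recipe, since a northern line that needs cold at that daylength can flower unchilled at 20 h.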